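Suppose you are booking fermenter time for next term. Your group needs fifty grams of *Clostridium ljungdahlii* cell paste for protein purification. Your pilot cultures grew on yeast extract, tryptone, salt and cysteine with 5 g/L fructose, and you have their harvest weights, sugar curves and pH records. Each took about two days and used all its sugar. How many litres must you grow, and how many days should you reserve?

Pilot figures like these arise when cells use up the medium's iron, then keep fermenting while barely growing. They repeat beautifully, but scaling them builds the shortage into your booking. Plot sugar consumption rate against time. If it levels off while fructose remains, test for a missing nutrient before blaming acid. Grow parallel cultures with and without 20 µM iron(II), and check that the supplemented rate rises until the sugar ends. Expect roughly half the time and over half again as much biomass, although ingredient lots vary. Then divide fifty grams by your new yield per litre.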